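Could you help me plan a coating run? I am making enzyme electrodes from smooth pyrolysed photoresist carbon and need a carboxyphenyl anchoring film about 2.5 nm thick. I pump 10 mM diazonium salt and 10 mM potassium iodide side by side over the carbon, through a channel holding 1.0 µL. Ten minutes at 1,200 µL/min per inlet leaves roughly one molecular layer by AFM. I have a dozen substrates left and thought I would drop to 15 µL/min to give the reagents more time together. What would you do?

Try about 150 µL/min per inlet, locate the best flow around it, and then reach your target by running longer.

At 15 µL/min you could get another monolayer. The reaction that makes aryl radicals also makes iodine, which traps them extremely quickly. Fast flow leaves little time for mixing and reaction, but slow flow apparently lets iodine build up until few radicals survive to graft.

1. Calculate residence time as channel volume divided by the combined flow. Your present setting gives 0.025 seconds, and your proposed one gives 2 seconds. A reasonable starting point is 0.2 seconds, which means 300 µL/min in total.

2. Coat substrates at 50, 150 and 450 µL/min per inlet for ten minutes each. This step matters most, because the starting point comes from limited evidence on graphite in one geometry. If an outer setting wins, test beyond it.

3. Measure every film at the same channel position, with AFM settings that resolve 1 nm steps. Scratch down to the carbon, using a force that leaves an uncoated substrate unmarked. Raman D/G ratios will not give you multilayer thickness.

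4. Take further heights along the channel, keeping the same distance from the wall, since the iodide side should be thinner. A rise followed by a downstream decline is consistent with trapping and warns against slowing further.

5. Hold the winning flow and try 30, 60 and 120 minutes. Extra time delivers more radicals while leaving the steady solution composition unchanged. Expect the first layer within about a minute, but allow an hour or more for your target.

6. Inspect for holes. If continuous coverage proves more important to your electrodes than height, try an hour at 30 µL/min per inlet, which gives one second of residence.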